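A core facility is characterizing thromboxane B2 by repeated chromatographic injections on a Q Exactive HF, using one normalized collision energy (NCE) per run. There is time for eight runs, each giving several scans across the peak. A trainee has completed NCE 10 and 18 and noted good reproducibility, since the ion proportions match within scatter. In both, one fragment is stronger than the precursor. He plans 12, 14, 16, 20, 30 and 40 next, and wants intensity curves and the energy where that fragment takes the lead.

Question 1. How should he spend the six remaining injections?

Answer. He should cancel 12, 14 and 16. Matching spectra at 10 and 18 indicate a plateau, so those injections would repeat what he already has. Lipid mediators often behave this way on the HF. A lower limit on the delivered energy would account for it, but that explanation is unconfirmed.

He should run 20 next. If the proportions change, he can complete the series with 22, 24, 27, 32 and 40, which concentrates effort just past the edge. If they do not, he must look higher and cluster his runs there. His original plan would supply at most four distinct energies, because the whole plateau counts once.

Question 2. How does he turn the runs into curves?

Answer. For scans across each peak, he extracts ions within 5 ppm and divides by that scan's summed intensity. He omits points below the edge and models every ion separately as

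I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

E stands for NCE, while s, δ, μ and σ control scale, shift, location and breadth. These four unknowns demand at least five distinct energies. He launches bounded Levenberg-Marquardt least squares from a grid of guesses, requiring positive σ and E+δ, and accepts the result with the smallest Akaike information criterion. He then plots residuals against energy, watching for consistent errors at the low and high ends.

Question 3. What can the facility report?

Answer. It can report fitted intensities above the edge. The crossover is unresolved, because the fragment already leads on the plateau, and extending the curves downward would produce a number that no measurement supports. The edge itself should not be treated as universal. Evidence for a value near 18 is narrow, so the facility should repeat the comparison of 10, 18 and 20 for another mass, charge or Q Exactive instrument.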